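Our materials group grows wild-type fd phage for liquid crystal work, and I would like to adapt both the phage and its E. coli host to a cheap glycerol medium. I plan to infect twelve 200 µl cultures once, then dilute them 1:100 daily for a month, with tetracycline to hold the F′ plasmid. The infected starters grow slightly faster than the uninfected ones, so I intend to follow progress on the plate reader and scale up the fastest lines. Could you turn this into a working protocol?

Your tetracycline selects for the plasmid that encodes the receptor, but nothing obliges a cell to keep fd. This phage does not normally integrate, and its copy number tends to fall in established infections, which probably lets phage-free daughters arise. Most lines could stop producing within weeks despite their early advantage, and your fastest line might make no phage at all.

Supply a few susceptible cells at every transfer so that new infections can continue.

1. Each day, start the uninfected ancestor from frozen stock in your glycerol medium and grow it overnight. Do not passage this culture, because it would evolve too.
2. Dilute the overnight culture 1:100.
3. Put 196 µl of medium, 2 µl of the previous whole culture and 2 µl of diluted ancestor in each new well.
4. Calculate the added fraction as f = A/(A + E), where A and E are the ancestral and transferred cell numbers, each found as volume times density. Similar culture densities give about 1%. Otherwise, adjust the dilution.
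5. Run uninfected lines with the same addition, since it also introduces ancestral genes.
6. Every five passages and at the end, filter a sample from every line, including controls. Spot 2 µl on a 0.7% agar overlay seeded with susceptible ancestor. A positive spot shows production, but not how many cells are infected.
7. Test negative cultures by PCR for phage genes, since defective or integrated genomes can remain.
8. Before scaling up, test the evolved phage on the ancestor, which it may harm more than its own host.

The 1% figure comes from limited experience with the close relative M13 and is not a known optimum. Pilot several fractions, including zero, and use the lowest that retains fd, because large additions dilute the host adaptation you want.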